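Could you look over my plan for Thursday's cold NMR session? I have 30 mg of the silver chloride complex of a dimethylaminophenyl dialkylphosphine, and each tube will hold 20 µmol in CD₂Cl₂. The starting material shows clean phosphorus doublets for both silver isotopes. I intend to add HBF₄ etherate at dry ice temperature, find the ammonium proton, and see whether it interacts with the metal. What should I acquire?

Change the acid to HCl before anything else. With a weakly coordinating anion, AgCl can drop out and the proton ends up on phosphorus. Triflic acid does this despite cooling, and HBF₄ probably will, though that is untested. Extra chloride seems to hold silver on the phosphine as a dichloroargentate.

Take baseline spectra at −70 °C, add 5.0 µL of 4 M HCl in dioxane over dry ice, and reacquire without letting the tube warm. Some starting material may remain. Don't discard a sample that shows only a phosphorus hump. Try −60 °C, then −50 °C, and stop there, watching for decay, since this window is known for just one ligand.

You want a proton-decoupled ³¹P doublet, moved upfield, with roughly three quarters of the original splitting. Add a ¹H–¹⁵N HSQC to identify the N–H around 10 ppm. A decoupled phosphorus singlet with a wide proton doublet near 6.6 ppm means the silver has gone.

Report the product as a probable zwitterion. A downfield N–H won't settle your interaction question, because it could point toward either chloride or silver.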